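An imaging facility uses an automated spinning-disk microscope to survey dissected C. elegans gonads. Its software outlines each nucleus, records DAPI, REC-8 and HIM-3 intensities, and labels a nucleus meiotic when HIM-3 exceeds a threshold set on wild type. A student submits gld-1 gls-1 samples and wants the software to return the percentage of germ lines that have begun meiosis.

Question 1: Will the software give the right percentage?

Answer: No. It will report little or no entry, because this genotype lacks detectable HIM-3 even in cells that have entered meiosis. Loss of RNA regulators can abolish a marker's signal without stopping the transition. Lowering the threshold would only admit background.

Question 2: How should the assay change?

Answer: Stain gonads about 24 hours after mid-L4 for phosphorylated SUN-1, REC-8 and DNA. Have the software order nuclei from the distal tip and find where nucleoplasmic REC-8 falls strongly and crescents appear. It should call a germ line positive when a group of nuclei beyond that point shows envelope phospho-SUN-1, regardless of HIM-3. Single stained nuclei may be mitotic. Divide positive germ lines by all those scored and multiply by 100.

Question 3: What makes the new calls trustworthy?

Answer: REC-8, nuclear shape and phospho-SUN-1 must agree within the mutant itself, which the student should confirm by eye. Calibration on wild type cannot show that a mutant retains a marker. Even with agreement, the calls establish entry only.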